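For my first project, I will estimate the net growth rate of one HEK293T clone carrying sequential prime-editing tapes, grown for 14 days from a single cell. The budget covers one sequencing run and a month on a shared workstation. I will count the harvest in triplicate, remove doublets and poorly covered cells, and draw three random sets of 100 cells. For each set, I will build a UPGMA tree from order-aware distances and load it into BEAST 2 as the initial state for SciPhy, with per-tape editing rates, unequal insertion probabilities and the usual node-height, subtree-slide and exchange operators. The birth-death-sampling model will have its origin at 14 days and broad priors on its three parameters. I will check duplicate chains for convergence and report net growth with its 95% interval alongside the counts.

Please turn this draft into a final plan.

The scale of this design looks sensible. With roughly daily doubling, you should harvest around 16,000 cells, so each set samples about 0.6% of the clone, and net growth should be near 0.7 per day. Most branching among 100 sampled cells will fall in the first eight or nine days. Late tape saturation would therefore probably cost little, although the estimate will mainly reflect earlier growth. Computing also looks affordable: even at ten milliseconds per step, fifty million steps take about six days, and six chains can run in parallel.

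Birth, death and sampling proportion cannot all be separated using the tree alone. However, birth minus death is identifiable, and that is your target. Fixing the sampling proportion from the harvest is therefore unnecessary, and would make agreement with the counts less independent. The three sets share one clone's history, so their agreement speaks only to subsampling.

The likelier trouble is the starting tree. Its heights are in edit-distance units, which BEAST will read as days. If, for example, a dozen tapes each carry three or four edits, distant cells could differ by forty to eighty steps, putting the UPGMA root at twenty to forty. A root older than the 14-day origin has zero probability, so the chain would fail to initialize before any operator could repair it. Whether this happens depends on your tape number and distance normalization, but prevention takes minutes. Identical cells can also produce awkward zero-length branches.

Keep the plan, with one added step before loading each tree: rescale it so the root sits at about 13 days, keeping all tips at the present and separating tied node heights slightly. This sets only the starting point and should not affect a converged result. Then run the duplicate chains and report each set's net growth and 95% interval beside ln(harvest count)/14.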